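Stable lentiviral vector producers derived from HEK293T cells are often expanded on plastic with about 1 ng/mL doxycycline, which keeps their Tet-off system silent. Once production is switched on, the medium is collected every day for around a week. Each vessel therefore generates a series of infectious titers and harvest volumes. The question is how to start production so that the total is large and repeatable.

Most people would first rinse the cells to clear the repressing drug. To see why that falls short, write down what accumulates:

Yield per area = Σ(titer × harvest volume) / growth area.

Every term requires productive cells on that day. These cells attach weakly, so a disturbance at induction can shrink later terms and end the series early. This is probably why rinsing tends to give smaller, more operator-dependent totals.

Now consider what a rinse buys. Draining to a residual volume r and adding a fresh volume V multiplies the drug concentration by r / (r + V). If that fraction is 1/40, one exchange leaves 0.025 ng/mL and two leave under 0.001 ng/mL, neglecting cellular stores. Feeding already removes enough.

The procedure follows directly. Drain gently, skip the rinse, and slowly add warm, doxycycline-free medium at 0.16–0.24 mL/cm². Discard and replace it at 24 hours, then harvest and refeed daily from 48 hours.

Support for the yield benefit is narrow, so compare replicate totals both ways for a different line or much more doxycycline.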